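**Choosing a transfer membrane**

A bead-capture assay is designed to measure how well a receptor binds its growth factor. With the factor FGF1, even empty streptavidin-agarose can collect a substantial amount, for unexplained reasons, which inflates apparent binding. A support's selectivity therefore has to be measured with the actual molecules it will meet.

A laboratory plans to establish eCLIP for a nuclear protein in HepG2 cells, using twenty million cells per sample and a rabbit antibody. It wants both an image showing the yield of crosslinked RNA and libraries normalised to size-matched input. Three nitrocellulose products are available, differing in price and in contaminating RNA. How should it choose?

The listed properties describe what each solid brings, but omit what it picks up. Material picked up unintentionally is indistinguishable from the target when both carry the same label. Like FGF1 on agarose, uncrosslinked RNA on a membrane would exaggerate yield, and buying on cleanliness alone could make matters worse.

Such retention does occur, and a low-contamination product can be the more retentive. It commonly accounts for some 8% of signal, and now and then for 20% or more. Immunoprecipitate from equal amounts of crosslinked and untreated cells, label with biotinylated cytidine, and divide each pair among the products. Measure the excision region, subtract local background, and favour a high crosslinked-to-untreated ratio, taking five as a rough guide. Assess contamination separately in input libraries. Compare peak enrichments before ruling a product out, because visible retention seldom alters them much.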